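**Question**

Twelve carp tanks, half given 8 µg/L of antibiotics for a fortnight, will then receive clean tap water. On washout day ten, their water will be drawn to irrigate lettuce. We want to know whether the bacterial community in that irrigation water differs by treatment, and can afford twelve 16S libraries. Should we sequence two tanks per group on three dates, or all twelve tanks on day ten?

**Model answer**

One reading long after a stimulus can miss a response that has come and gone. That misleads whenever the reading is used to describe what happened earlier. Tank water is a case in point: its shift can fade within a week, probably through water exchange, even though skin stays altered.

Such fading may well occur here, but the question concerns only the water drawn on day ten. If the shift has gone by then, its absence is the correct answer. Earlier dates could not change that, and would leave too few tanks for a useful test.

Sequence all twelve on day ten. Compare treated water with same-day controls by PERMANOVA on Bray–Curtis dissimilarities, treating tanks as replicates, and describe the irrigation water by the divergence found.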